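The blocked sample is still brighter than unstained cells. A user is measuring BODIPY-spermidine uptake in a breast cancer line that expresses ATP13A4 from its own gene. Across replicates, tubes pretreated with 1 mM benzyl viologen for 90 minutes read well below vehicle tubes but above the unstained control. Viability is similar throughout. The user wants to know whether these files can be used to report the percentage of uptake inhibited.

The treated tubes are clearly dimmer than vehicle while the cells remain equally viable, which shows that the blocker is working in this line. Benzyl viologen becomes a poor control when it leaves uptake unchanged, as it can in a different cell background overexpressing ATP13A4. These cells have native expression and an evident response, so keep the reagent and analyze the existing files.

1. Apply the same live, single-cell gate to every sample.
2. Subtract mean unstained fluorescence from the vehicle and treated means.
3. Calculate percent inhibition as 100 × (1 − corrected treated/corrected vehicle).
4. Report the average and spread across independent cultures, together with the dose and pretreatment time.

Some remaining fluorescence is ordinary. Inhibition can be incomplete, and probe may stick to the cell surface or enter by other routes. If surface binding is a concern, include a sample incubated with probe on ice next time. Describe the result as inhibition of total probe uptake in this line, because the measurement does not show which protein the drug acts on.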